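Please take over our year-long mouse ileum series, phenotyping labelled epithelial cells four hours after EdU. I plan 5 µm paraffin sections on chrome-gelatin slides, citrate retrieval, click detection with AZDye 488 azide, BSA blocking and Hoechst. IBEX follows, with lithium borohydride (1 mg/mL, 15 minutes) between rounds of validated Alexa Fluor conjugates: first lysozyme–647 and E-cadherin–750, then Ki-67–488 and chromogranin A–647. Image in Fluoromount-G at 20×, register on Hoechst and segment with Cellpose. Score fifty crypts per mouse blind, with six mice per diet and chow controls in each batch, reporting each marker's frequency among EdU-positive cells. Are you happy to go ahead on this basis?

The measurement is fluorescence assigned to a cell with a green nucleus, so both the source of that fluorescence and the cell's age matter.

The handling looks reasonable. Chrome-gelatin helps retain sections, Fluoromount-G can be soaked off, and Hoechst survives borohydride for registration. Performing the click reaction first also keeps copper away from the antibody conjugates.

Channel reuse deserves more thought. EdU and Ki-67 are both nuclear and both read at 488, so surviving EdU signal would make cells appear Ki-67-positive even if the antibody failed. Since nearly all should be positive anyway, the error would look convincing. AZDye 488 should bleach much like Alexa Fluor 488, but click labelling can be bright enough for a small residue to matter. Likewise, residual lysozyme could pass for chromogranin A. Antibody validation excludes neither.

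The larger risk is timing. Four hours after EdU, labelled cells are mostly still in S or G2, or have just divided. Mature Paneth and enteroendocrine cells are largely postmitotic, and their markers generally take days to appear. You would therefore expect Ki-67 near its ceiling and the other markers near zero, whether or not diet changes cell fate. Moreover, Paneth cells interleave with cycling stem cells, so Cellpose could assign their granules to a neighbouring labelled nucleus. Rare double positives could then track crypt packing rather than differentiation.

I would make two changes before committing the year. First, assuming you want the fate of labelled cells, add a longer chase, piloting roughly three to seven days and keeping four hours for proliferation. Second, take a section in each batch through bleaching with the second-round antibodies omitted, and image it at second-round settings, accepting those channels only if the earlier signals have disappeared. I am fairly sure the present timing risks an uninformative result. Carryover is less certain, but would otherwise go unnoticed.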